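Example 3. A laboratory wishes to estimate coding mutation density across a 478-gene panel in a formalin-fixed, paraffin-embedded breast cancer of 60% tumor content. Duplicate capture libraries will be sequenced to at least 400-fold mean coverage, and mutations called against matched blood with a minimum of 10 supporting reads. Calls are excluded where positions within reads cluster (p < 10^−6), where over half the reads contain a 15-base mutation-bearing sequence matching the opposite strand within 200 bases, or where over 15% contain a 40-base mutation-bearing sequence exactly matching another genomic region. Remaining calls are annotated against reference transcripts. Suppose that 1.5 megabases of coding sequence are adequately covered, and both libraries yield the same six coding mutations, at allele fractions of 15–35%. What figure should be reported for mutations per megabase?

Mutation density is the number of accepted somatic coding mutations divided by the length of coding sequence in which they could have been detected.

The main question with fixed tissue is whether the six calls are real, because formalin causes cytosine deamination and other damage that can mimic mutations. Such artefacts usually appear at allele fractions of a few percent and fall at different sites in independently prepared libraries. These six appear in both libraries at 15–35%, corresponding to roughly 60–140 supporting reads at 400-fold coverage. Random damage is very unlikely to produce that pattern. The filters also address reproducible errors from hairpin-derived chimeric reads and misaligned homologous sequence, while matched blood removes inherited variants.

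The allele fractions fit the specimen. At 60% tumor content, a clonal heterozygous mutation in a diploid region is expected at about 30%, and subclonality or copy number changes readily account for the spread. The threshold of 10 reads corresponds to about 2.5% at this depth, so clonal mutations should be comfortably detected.

All six calls can therefore be counted, and each is counted once, since the duplicate libraries confirm the same events. The denominator is the 1.5 megabases of adequately covered coding sequence, giving 6 ÷ 1.5. The laboratory should report **4.0 coding mutations per megabase**.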